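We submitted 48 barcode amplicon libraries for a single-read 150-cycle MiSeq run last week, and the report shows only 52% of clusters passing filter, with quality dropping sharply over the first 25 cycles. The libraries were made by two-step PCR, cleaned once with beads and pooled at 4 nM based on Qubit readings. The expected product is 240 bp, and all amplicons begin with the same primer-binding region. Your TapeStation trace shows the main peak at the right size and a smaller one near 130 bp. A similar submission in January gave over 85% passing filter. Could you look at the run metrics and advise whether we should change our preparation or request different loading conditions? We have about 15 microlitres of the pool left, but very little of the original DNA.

The likeliest cause is low base diversity combined with too high a cluster density, so I would clean up the remaining pool and rerun it at lower loading with more PhiX. The filter is determined over the first 25 cycles, just where your amplicons are identical. The 130 bp peak is probably adapter or primer dimer, which clusters efficiently and makes a Qubit-based molarity an underestimate.

I have only the figures you quote, so the metrics to compare with January are density, percentage aligned to PhiX and the thumbnail images. Crowded images indicate overloading, even if reported density looks ordinary, since merged clusters are undercounted. Modest density with little PhiX points to diversity alone. Many reads running early into adapter would confirm dimer. If density and PhiX match January and dimer is scarce, ask for an instrument and reagent check.

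Clean 10 microlitres of the pool, keeping five in reserve. Bring it to 50 microlitres, add beads at 0.9 times that volume and elute in about 12. Confirm that the small peak has gone and quantify by qPCR. Recovery may be around 2 nM, so request the denaturation protocol for that concentration. Ask for 20 to 30% PhiX and roughly 30% lower loading, aiming for about 700 to 900 thousand clusters per square millimetre with v3 chemistry.

If recovery is poor, repeat the indexing from any saved first-round products, sparing your original DNA. For future libraries, add staggered spacers of zero to seven bases to the first-round primers and clean up after both PCRs.

Before paying for a rerun, try counting barcodes in the existing data. If each sample has enough confidently matched reads and replicates agree, you may already have what you need.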